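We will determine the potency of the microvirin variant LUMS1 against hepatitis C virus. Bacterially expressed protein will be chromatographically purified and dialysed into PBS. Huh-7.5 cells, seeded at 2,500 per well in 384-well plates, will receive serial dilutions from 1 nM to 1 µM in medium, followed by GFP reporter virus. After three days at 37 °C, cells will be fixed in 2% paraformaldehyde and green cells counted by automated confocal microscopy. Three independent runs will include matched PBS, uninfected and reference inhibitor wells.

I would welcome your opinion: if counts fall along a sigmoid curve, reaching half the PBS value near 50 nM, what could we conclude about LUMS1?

A fall in green cells could mean either fewer infections or fewer cells, so toxicity is the first alternative to weigh. Some lectins do harm cells, and three days gives slowed growth time to show. To explain this curve, though, LUMS1 would have to roughly halve the cell population, or its ability to support the virus, at 50 nM, which is under about 1 µg/mL. Microvirin is a comparatively benign lectin, and substantial toxicity at that level is unlikely for a variant of it. By contrast, it binds high-mannose glycans, which are abundant on the HCV envelope proteins E1 and E2, so inhibition at tens of nanomolar is quite plausible. A nuclear stain in the same fixed wells would confirm cell numbers with little extra work.

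Something carried over from the bacterial preparation is another possibility, since PBS controls would not contain it. However, chromatography and dialysis should leave little small-molecule contamination, and the protein is diluted considerably at the midpoint. Endotoxin can survive purification, but Huh-7.5 cells respond weakly to it, so it is a poor explanation for a large, dose-dependent loss of infection.

With the reference inhibitor and uninfected wells behaving as expected, I would conclude that LUMS1 inhibits infection by this HCV reporter virus in Huh-7.5 cells, with an EC50 of about 50 nM, assuming the curve bottoms out near background. Your range brackets that value well. Blocking entry by binding envelope glycans is the likeliest mechanism, although a three-day assay with protein present throughout does not identify the step. A time-of-addition or pseudoparticle experiment would address that, and claims about other genotypes or a selectivity index would need their own measurements.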